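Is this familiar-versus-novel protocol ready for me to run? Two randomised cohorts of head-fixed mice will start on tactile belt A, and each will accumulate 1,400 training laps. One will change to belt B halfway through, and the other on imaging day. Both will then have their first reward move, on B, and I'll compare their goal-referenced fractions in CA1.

Unequal running practice would be the obvious objection, but the lap totals match.

Comparisons like this often hide a difference in sequence, with the familiar condition first and the novel one second, so that carried-over learning passes for novelty. CA1 can turn mostly goal-referenced on a second belt and stay that way after matched training. Not every lab finds so strong a shift, and anyone comparing first and second belts should check for it.

That confound requires the tested belts to occupy different places in the animals' histories. Here B is second for everyone. Merely being second cannot separate my cohorts, which differ in when they switched and hence in how well they know B.

The protocol can go ahead unchanged. I'll record about 100 laps, move the reward half a belt, record 100 more, and compare the per-mouse fractions.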